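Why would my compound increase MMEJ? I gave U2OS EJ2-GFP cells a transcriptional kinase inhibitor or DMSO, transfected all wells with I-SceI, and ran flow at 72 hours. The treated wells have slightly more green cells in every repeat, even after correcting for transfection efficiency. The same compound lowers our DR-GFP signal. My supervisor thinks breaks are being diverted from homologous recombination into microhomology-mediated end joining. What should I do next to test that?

Best answer: Leave out the I-SceI. Run compound and DMSO that way in both lines, at your usual dose for 72 hours, beside nuclease-transfected wells. A drug can light up an integrated reporter on its own, so your apparent increase could even be covering a decrease. Transfection correction cannot fix that.

This may not apply to your compound, and equal backgrounds would let you keep your reading. If the compound adds appreciable background, though, don't trust subtraction. Switch to non-replicating reporters cut in vitro, and compare their 24-hour signal with intact versions under each treatment. Save pathway competition until that is settled.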